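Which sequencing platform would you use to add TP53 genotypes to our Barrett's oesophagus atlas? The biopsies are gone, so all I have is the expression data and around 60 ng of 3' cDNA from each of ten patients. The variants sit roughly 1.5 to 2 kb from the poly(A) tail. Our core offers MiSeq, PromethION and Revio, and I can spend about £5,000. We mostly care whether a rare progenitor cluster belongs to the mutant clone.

I would use Revio, pooling all ten patients' indexed amplicons on one SMRT Cell. HiFi reads link the variant, cell barcode and UMI accurately, and one run should fit your budget, subject to the core's quote. PromethION is a good alternative if cheaper or quicker. These molecules are too long for MiSeq without circularisation.

The bigger risk is that few cDNA molecules reach the variants. Before spending, check the cDNA size profiles and count progenitor cells with any TP53 UMI in each patient. That gives an optimistic estimate of how many you can confidently genotype, and truncating variants may be depleted by nonsense-mediated decay.

Pilot two patients with 10 to 15 ng each. Use the partial Read 1 primer with nested TP53 primers upstream of the variants, a high-fidelity polymerase, three-minute extensions and minimal cycles. Separately indexed duplicate reactions help expose chimeras.

A valid barcode and clean consensus can still give a false mutant, so judge clone membership using only barcode and UMI pairs assigned to TP53 in your expression data. This loses real molecules and may not remove every artefact. Look for several independently mutant progenitors, above the background in immune and stromal cells from the same patient. A few wild-type reads cannot exclude clone membership, because heterozygous cells often show only one allele.

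Meanwhile, run Numbat or inferCNV on the existing data. TP53-mutant Barrett's clones often carry copy number changes that could place your cluster, and I would make that the main approach if only a handful of progenitors have TP53 counts.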